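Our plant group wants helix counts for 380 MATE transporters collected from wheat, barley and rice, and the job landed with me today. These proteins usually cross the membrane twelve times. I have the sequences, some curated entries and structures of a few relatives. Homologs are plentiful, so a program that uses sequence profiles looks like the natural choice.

On reflection, plentiful homologs guarantee nothing, and neither does a known fold or a high benchmark score. One blind spot could recur across all three cereals.

First I need to run several different algorithms through my pipeline on well-characterized transporters from each major subfamily. My final counts should come from curated records or an accuracy-weighted consensus in which experimental topology dominates. I will inspect anything other than twelve.

Experience here is limited to GPCRs and varies between labs, so those reference transporters must show me whether it applies to plants.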